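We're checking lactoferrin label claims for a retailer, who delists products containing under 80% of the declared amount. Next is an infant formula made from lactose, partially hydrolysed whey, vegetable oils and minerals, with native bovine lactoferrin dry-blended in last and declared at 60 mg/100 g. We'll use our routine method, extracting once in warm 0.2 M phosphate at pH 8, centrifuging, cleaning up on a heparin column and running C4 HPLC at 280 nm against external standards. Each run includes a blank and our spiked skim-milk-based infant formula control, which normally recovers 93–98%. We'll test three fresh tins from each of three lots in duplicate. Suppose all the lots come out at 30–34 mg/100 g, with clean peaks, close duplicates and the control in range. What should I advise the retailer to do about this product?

Those results would be 50–57% of the claim, far below the retailer's limit of 48 mg/100 g. Dry blending can leave an ingredient unevenly distributed, but that would scatter the results, and nine tins would be agreeing. Fresh tins make storage loss unlikely, and lactoferrin added last escapes both the hydrolysis and the heat of processing. A control in range also argues against bad standards or a failed column.

But does 93–98% recovery from skim-milk formula tell you what you recover from this one? Your control contains intact casein and whey proteins, whereas this product has no casein and much of its protein is in fragments. Lactoferrin is positively charged at pH 8 and readily associates with other material. Here it could stick to peptide aggregates or differently coated oil droplets, and leave with the pellet or cream after your single extraction. Peptides might also interfere with its binding to heparin. Some labs recover lactoferrin well from partially hydrolysed formula and others poorly, so I can't tell whether either happens, but your control would reveal neither.

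Such a loss could remove the same fraction every time, leaving close duplicates and clean peaks. A product containing the full 60 mg, recovered at 55%, would read 33 mg in every lot. Even at 65% recovery, a reading of 32 would mean about 49 mg, which passes. Consistent underdosing is quite possible too, but these data would look the same either way.

You can separate the two with one more run. Add native lactoferrin equivalent to 60 mg/100 g to powder from each lot before extraction, and analyse it beside unspiked portions. Since the manufacturer also adds native protein to finished powder, the spike should be a fair mimic. If its recovery is near your usual range, the shortfall is very probably real and supports delisting. If it is well below, you need to fix the method for this product and measure again.

For now, advise the retailer that the result is unconfirmed, and that they should keep the product listed until that recovery is known.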